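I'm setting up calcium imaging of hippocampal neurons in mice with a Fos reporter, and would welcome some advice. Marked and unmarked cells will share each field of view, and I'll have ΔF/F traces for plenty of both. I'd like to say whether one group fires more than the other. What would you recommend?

The natural first move is to compare average ΔF/F and call the difference firing. That risks shortchanging the marked cells, which give smaller peaks for equal spike counts in dye-loaded CA1 slices. The same has not been established in living animals with genetically encoded indicators.

Patch neighbours of each type in several mice under your imaging conditions, evoke known spike counts, and compare peak and integrated signal per spike. Use one scale only if they agree closely. You could also measure firing electrically. Without either measurement, confine your claims to fluorescence.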